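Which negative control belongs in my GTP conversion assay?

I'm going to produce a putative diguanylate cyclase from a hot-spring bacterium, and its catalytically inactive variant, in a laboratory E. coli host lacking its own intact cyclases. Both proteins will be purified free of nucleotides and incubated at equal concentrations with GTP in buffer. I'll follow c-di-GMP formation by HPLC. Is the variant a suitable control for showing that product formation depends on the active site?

It is. The trouble with inactive cyclases concerns living cells: in Shigella flexneri cultures lacking intact cyclases, the pool is near normal with empty plasmid but undetectable when a dead enzyme is expressed. That result varies by lab, so anyone measuring cellular levels should compare both controls in their own host.

Your proteins will be purified and nucleotide-free, which leaves no cellular pool to disturb. Prepare them identically, sample both reactions at the same times, and compare product formation. Keep the inactive variant as your negative control.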